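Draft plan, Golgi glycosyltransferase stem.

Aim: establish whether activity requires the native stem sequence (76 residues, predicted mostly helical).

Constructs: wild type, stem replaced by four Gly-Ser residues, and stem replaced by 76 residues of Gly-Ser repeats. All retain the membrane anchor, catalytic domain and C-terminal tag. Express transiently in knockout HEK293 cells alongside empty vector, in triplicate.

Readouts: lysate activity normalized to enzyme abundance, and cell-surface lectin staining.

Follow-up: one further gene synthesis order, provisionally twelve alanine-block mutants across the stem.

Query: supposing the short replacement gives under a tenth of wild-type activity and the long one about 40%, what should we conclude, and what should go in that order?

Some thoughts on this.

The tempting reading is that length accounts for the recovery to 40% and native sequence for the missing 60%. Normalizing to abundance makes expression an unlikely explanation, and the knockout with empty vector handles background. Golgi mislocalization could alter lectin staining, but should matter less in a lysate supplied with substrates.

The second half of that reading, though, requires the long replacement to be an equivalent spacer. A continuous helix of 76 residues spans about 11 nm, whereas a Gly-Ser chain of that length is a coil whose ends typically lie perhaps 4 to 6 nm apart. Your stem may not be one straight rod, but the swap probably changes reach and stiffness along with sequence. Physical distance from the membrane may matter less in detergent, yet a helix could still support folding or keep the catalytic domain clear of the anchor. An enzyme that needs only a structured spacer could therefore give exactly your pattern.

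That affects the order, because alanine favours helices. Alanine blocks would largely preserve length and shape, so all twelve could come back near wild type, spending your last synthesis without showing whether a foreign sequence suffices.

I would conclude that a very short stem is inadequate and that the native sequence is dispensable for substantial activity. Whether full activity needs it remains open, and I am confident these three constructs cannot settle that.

Is 40% even the best that Gly-Ser can do? Two lengths cannot show that activity rises steadily between them. Four residues may crowd the catalytic domain against the anchor, while 76 floppy ones may hinder folding, so a peak could lie in the untested gap. Experimental evidence, so far thin, goes further than that argument: a flexible linker about half as long as a helical stem can restore full activity where the count-matched one loses half or more.

I would therefore spend the order on Gly-Ser stems of about 20, 30, 40, 50 and 60 residues, with 40 as the leading candidate. Assay them beside wild type and your two existing replacements, using both readouts, and judge by the best performer.

If any length matches wild type, the native sequence is unnecessary for activity under these conditions, and the alanine blocks would have chased a defect that the linker created. If every length falls short, a contribution from native structure or sequence becomes more plausible, though still unproven.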